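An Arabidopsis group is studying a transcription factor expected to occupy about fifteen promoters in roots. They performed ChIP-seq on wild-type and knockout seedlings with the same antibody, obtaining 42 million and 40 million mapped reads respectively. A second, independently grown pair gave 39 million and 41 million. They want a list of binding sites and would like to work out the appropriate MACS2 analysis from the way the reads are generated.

Begin with the reads. A ChIP library mixes fragments from bound sites with background from the whole genome. With only fifteen or so sites, almost everything is background, which the knockout estimates.

Let the ChIP depth be N and the control depth be C. By default, MACS2 removes duplicates and scales the larger library down to the smaller. When N exceeds C, ChIP signal is multiplied by about C/N, calculated from the retained reads.

This would mimic a shallower library's average signal if retained counts grew proportionally everywhere. However, a narrow peak has few distinct start positions and may saturate while background keeps accumulating. Strong downscaling would then weaken the peak. This is one possible reason why a ChIP roughly ten or more times deeper than its control can lose about half its peaks. The mechanism is unproven and the evidence narrow, so anyone with such data should compare full and subset calls.

The remedy for that imbalance follows: sample several ChIP subsets at a fraction near C/N, call each, and test completeness with relaxed calls filtered by irreproducible discovery rate.

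Now insert the seedling numbers. N/C is 42/40 = 1.05 for one pair and 39/41, about 0.95, for the other. Scaling is negligible, and each whole library is already at its control's depth. Smaller subsets would just discard information, so the ordinary analysis applies.

1. Check fragment length and relative strand correlation by cross-correlation. A low fraction of reads in peaks is expected with so few sites.
2. Run `macs2 callpeak -t wt1.bam -c ko1.bam -g 1.2e8 -q 0.05 -n rep1` on all reads.
3. Repeat for the second pair.
4. Retain sites that reproduce between the biological replicates.
5. Examine wild-type and knockout coverage at those sites and at related genes, noting weak candidates separately.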